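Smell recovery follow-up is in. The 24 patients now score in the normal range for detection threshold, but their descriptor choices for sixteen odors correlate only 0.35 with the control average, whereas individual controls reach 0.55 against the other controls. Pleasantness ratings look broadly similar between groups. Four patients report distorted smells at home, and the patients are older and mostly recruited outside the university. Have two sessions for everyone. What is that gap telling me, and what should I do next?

My best bet is that much of the gap reflects age and background. Older people from outside the university may use different words for the same smell, and your score rewards talking like the controls. The next candidate is that odors are detectable but still faint or indistinct, making choices noisy. The third is parosmia, which can coexist with normal thresholds, though similar pleasantness and only four complaints argue against it driving the whole group.

Start by averaging each person's sessions and calculating Euclidean distances between their descriptor profiles for all 120 odor pairs. Correlate these with the average control distances, leaving each control out of their own comparison. Distances don't depend on which words separate two odors, so if the gap closes, wording is the likely cause, though the smells needn't be identical. Recheck within pleasant and unpleasant odors, since one big split can produce high agreement.

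Two sessions may give noisy estimates, so correlate each person's descriptors and distances with their own repeat. If patients are less repeatable than controls, noise contributes, so see how much gap survives correcting for that reliability. A surviving gap in distances points toward altered perception. Then compare each patient's descriptors with the average of the other patients. Agreement near 0.55 suggests a shared alternative description, while low agreement with good repeatability suggests individual vocabularies or distortions.

Next, plot individual scores against age, marking recruitment source and the four patients with distortions. Recompute the gap without those four, and bootstrap over people for a confidence interval. If older controls also score near 0.35, demographics is the likely explanation, but statistical adjustment won't settle it if the ages barely overlap.

Look odor by odor too, including pleasantness, because averages can hide a few foul smells. Parosmia often affects coffee, onion and roasted foods, so shifts toward burnt or rotten on those mean more than swaps between neighboring descriptors.

The most useful new data would be about 24 community controls matched for age, education and language, also tested twice. If the gap persists, add intensity ratings, a triangle discrimination test and a parosmia questionnaire to separate weak from distorted smells. Having everyone describe odors from their names alone is a cheap check on vocabulary. For now, report normal detection with less typical descriptions, cause unresolved.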